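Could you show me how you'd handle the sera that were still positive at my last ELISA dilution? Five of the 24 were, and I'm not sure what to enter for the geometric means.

I'd rerun those five at higher dilutions, since all you know so far is that their titers are at least your last dilution.

1. Start two dilutions before the old endpoint and run eight twofold steps. If you stopped at 1:12,800, that covers 1:3,200 to 1:409,600.
2. Include your reference serum and two samples that already had endpoints, using the same cutoff rule and development time to check that the runs agree.
3. Enter the reciprocal of the last positive dilution for each serum.
4. Average the log titers and back-transform, or use GEOMEAN in Excel for each group. Calculate confidence intervals on the log scale too.

If you can't rerun them, enter the last dilution tested, flag those values, and report the geometric mean as a lower bound. For example, 1,600, 3,200, 6,400 and ≥12,800 give a geometric mean of at least 4,525. Don't drop them, because that removes your best responders. Recalculate with the five set twofold and fourfold higher to see whether your conclusion changes.

For a formal comparison, particularly if the five cluster in one group, use censored regression on the log titers. Medians are a simpler alternative when fewer than half of each group are off scale. On the graph, show the five as open symbols on a line marking the assay's upper limit.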